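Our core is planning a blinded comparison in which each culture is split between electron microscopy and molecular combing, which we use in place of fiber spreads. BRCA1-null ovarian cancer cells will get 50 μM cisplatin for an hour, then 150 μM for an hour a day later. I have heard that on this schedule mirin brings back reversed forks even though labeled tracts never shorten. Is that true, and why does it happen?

Yes. On that schedule only around one fork in ten is reversed, and mirin restores reversed forks although tracts are intact without it. It also more than halves the fraction of forks with detectable gaps.

The best guess for the low count is that fewer forks reverse. In BRCA1-proficient osteosarcoma cells, pre-dosing lowers reversal, and an excess of the repriming enzyme PRIMPOL lowers reversal while increasing gaps. Perhaps mirin sends forks that would have reprimed into reversal, which would account for both of its effects. Or perhaps it shields reversed forks from trimming too short to alter tract length, and separately keeps gaps below visible size. Combing also measures tracts by light microscopy, so it won't exclude very short trimming. Rescue alone therefore cannot establish degradation.

I would proceed as follows.

1. Match the treatments across both assays, which matters most. Include the pre-dose, and give vehicle or 50 μM mirin for four hours, with the second cisplatin dose in the final hour.
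2. For combing, label with 20 μM IdU for 20 minutes, followed by 200 μM CldU together with the 150 μM cisplatin for one hour. Measure IdU on at least 150–200 two-color molecules per condition.
3. Have your blinded scorer record both reversal and single-stranded gaps on daughter arms. Single-stranded DNA at the junction doesn't count as a gap.
4. If vehicle tracts are intact, try scoring reversal with and without mirin in identically treated BRCA-proficient cells, including cultures spared the pre-dose. Their forks are already protected, so low reversal that mirin raises would support rerouting. High reversal that doesn't move leaves the question open, because pre-dosing induces little or no PRIMPOL there.

After unblinding, accept degradation if tracts shorten and mirin prevents it. With the intact tracts you should expect, report mirin-sensitive reversal and assign no mechanism.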